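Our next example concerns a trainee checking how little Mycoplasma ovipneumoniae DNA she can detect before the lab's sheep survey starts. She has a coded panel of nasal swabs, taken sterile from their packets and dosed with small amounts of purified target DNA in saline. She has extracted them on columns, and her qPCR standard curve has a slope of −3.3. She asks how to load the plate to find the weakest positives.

Now, when would we dilute to gain positives? We do it when a swab has been inside a sheep's nose and brings back mucus, debris and host DNA. Those extracts can inhibit so badly that less template works better. But look at her swabs. They came from the packet and received only saline and purified DNA, so that source of inhibition is absent. A tenfold dilution would simply cost about 3.3 cycles and lose her faintest samples. She should load the extracts neat, with her usual controls, and read them normally.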